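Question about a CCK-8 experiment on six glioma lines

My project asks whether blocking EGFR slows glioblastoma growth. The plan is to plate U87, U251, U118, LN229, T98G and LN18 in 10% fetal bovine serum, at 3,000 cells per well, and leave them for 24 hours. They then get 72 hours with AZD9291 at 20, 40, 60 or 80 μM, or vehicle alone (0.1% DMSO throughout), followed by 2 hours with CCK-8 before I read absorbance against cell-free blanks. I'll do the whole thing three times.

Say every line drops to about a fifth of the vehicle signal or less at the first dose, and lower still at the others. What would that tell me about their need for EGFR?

CCK-8 reports the reducing activity of living cells, so the signal falls whatever slows or kills them. Linking a fall to EGFR depends on using the drug at concentrations where EGFR is the main thing it affects.

AZD9291 (osimertinib) inhibits sensitive EGFR mutants at roughly ten nanomolar and wild-type EGFR in cells at a few hundred nanomolar. Serum binds some of the drug, but roughly 1 to 2 μM should still largely shut the receptor down. Your lowest dose is ten or more times that. At 20 μM and above, this lipophilic, basic compound hits other kinases, accumulates in lysosomes and kills cells regardless of their need for EGFR. Further losses between 20 and 80 μM would fit that toxicity, since the receptor is already blocked. A uniform collapse would also be surprising as an EGFR effect, because these lines lack the EGFR amplification of many glioblastomas, and several have defective PTEN.

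I would run a series from about 1 nM to 10 μM, blot for phospho-EGFR, and see whether growth slows at the doses where phosphorylation disappears. Include an EGFR-dependent line such as PC9 and an EGFR-negative line, and confirm any effect by EGFR knockdown.

As planned, the result would show that high concentrations of AZD9291 are toxic to all six lines, but it would tell you essentially nothing about whether they need EGFR.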